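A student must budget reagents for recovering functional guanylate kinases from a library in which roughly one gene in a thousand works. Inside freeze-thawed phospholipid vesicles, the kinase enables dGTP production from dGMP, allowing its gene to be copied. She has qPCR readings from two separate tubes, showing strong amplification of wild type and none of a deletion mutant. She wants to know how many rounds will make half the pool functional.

**Why can't these readings set her budget?**

Separate tubes hide cross-feeding. In a shared suspension, even charged nucleotides may escape and support mutants in neighboring vesicles.

**What should she measure?**

Starting with 30 mol% cholesterol to reduce leakage, she should encapsulate each genotype separately, then incubate them alone and mixed 1:1 after the final thaw, with external DNase. Extra mutant amplification in the mixture reveals cross-feeding.

**How many rounds follow?**

She needs roughly log(1000)/log(R), where R is wild-type fold amplification divided by mutant fold amplification in the mixture, confirmed with premixed templates.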